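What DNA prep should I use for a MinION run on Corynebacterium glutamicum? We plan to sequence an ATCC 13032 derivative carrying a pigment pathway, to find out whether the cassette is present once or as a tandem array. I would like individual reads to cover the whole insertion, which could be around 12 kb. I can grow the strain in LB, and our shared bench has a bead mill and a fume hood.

Leave the mill out of this one. Your answer depends on intact molecules longer than the insertion, and physical lysis can bring fragments below about 10 kb. Switching to just any detergent buffer may not solve that, since some release little DNA from these cells even after a long wait.

I would start with Zymolyase in a three-detergent buffer. People overlook it because *C. glutamicum* has no yeast glucan, yet the mixture gives DNA fit for a single-scaffold PacBio assembly from LB-grown BRC-JBEI 1.1.2. Both your strain and nanopore sequencing fall outside that established use, so treat your first prep as a pilot.

1. Grow 25 ml overnight in LB to saturation and spin it down.
2. Prepare 2 ml of lysis buffer with final concentrations of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A, 2% (w/v) SDS, 2% (v/v) Triton X-100 and 2% (v/v) Tween-80.
3. Take up the pellet in this buffer with 30 units of Zymolyase 100T. You add no lysozyme or proteinase K.
4. Give it 30 minutes at 50°C.
5. Move it to 37°C for 3 hours and mix now and then. Watch for the liquid to thicken.
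6. In the hood, extract with phenol:chloroform:isoamyl alcohol, transferring the aqueous layer with a wide-bore tip.
7. Precipitate with isopropanol, rinse with 70% ethanol and let the DNA redissolve gently.
8. Quantify by fluorometry and inspect the size on a low-percentage gel.

Something near 20 kb is a reasonable guess for fragment length, but reads can come out considerably shorter than the input DNA. For that reason, follow the gel with a brief sequencing run and count the reads above 12 kb. If they accumulate fast enough to cover your insertion several times, commit the rest of the flow cell to this prep.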